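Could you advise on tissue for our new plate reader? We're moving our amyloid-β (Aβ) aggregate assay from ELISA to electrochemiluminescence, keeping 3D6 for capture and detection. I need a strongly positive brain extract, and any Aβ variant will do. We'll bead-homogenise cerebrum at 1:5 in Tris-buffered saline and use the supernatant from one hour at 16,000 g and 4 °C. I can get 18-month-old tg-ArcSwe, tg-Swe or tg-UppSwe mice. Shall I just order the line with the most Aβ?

Ordering by total Aβ is customary, but here it would probably get you a weaker extract. At 18 months tg-UppSwe has much the least total Aβ of the three, yet gives the most 3D6-3D6 ELISA signal after 16,000 g. After 100,000 g it gives the least. Expect the same on your reader, and confirm it there.

Extract several brains per line. Mix and split each supernatant, spinning half at 100,000 g while the rest stays cold in a matching tube. Read both in dilution series against wild-type brain, treating differences within animal-to-animal scatter as ties.

The reason for the extra signal is unsettled. Homogenisation might release diffuse plaque material, or the Uppsala peptide might form large assemblies outside plaques. Splitting the extract shows how much signal sediments but cannot identify its source. Neither explanation changes your choice.

Mix while dispensing as a precaution, avoid further clarification and report the spin. Start with tg-UppSwe, and keep it unless another line clearly beats it at 16,000 g on your instrument.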